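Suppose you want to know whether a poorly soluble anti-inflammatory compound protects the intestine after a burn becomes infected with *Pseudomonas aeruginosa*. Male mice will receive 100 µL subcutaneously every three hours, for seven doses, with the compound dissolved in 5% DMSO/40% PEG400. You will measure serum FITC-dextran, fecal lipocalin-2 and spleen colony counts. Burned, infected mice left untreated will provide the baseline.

**1. What is wrong with the customary comparison of treated and untreated mice?**

It credits the compound with everything the injections do. In burned mice infected with *P. aeruginosa*, this vehicle alone lowers gut permeability by about half and also reduces gut inflammation and spleen counts. An inactive compound could therefore look successful on all three of your measures. The effect is known for one strain in males dosed this intensively, so expect it here.

**2. Which comparison tells you whether the compound works?**

Randomize infected mice to compound or vehicle alone, matching volume, site and schedule, and take the difference between those groups. Do so even if you inject far from the wound. Keeping the untreated group reveals the vehicle's contribution without removing it. With less disease left to treat, you may need more mice. Permeability still stays well above uninfected levels, though, and the vehicle has not been shown to hide a drug's effect.

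**3. Should you use a different vehicle?**

Pilot first, because the benefit could come from the solvents or from the extra fluid, and that question remains open. Give infected, drug-free mice vehicle, identically dosed saline or no injections. Measure your primary endpoint in enough animals to detect a shift that matters. A broth assay cannot substitute.

If differences are clearly small beside the expected drug effect, keep the vehicle. If saline helps just as much, fluid is the likely cause, so keep the vehicle and match volumes. If vehicle beats saline, the solvents contribute, although you have not learned how.

When that contribution matters, first try aqueous 2-hydroxypropyl-β-cyclodextrin or sulfobutylether-β-cyclodextrin at 10–20% w/v. Neither is proven inert here, so confirm solubility and repeat the pilot. Switch if one passes. If no replacement does, use DMSO/PEG400 at the lowest practical exposure and size the groups for a smaller drug effect.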